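RNA staining is meant to tell a mouse geneticist where a receptor has been deleted. You should know how it can fail: a region may stain nearly normally, and behaviour hold up, although many neurons have lost their receptor currents. Their intact neighbours probably hide them.

A peptide control can mislead immunologists similarly. Chloroquine strips some antigen-displaying molecules from dendritic cells, yet T cells respond fully to added peptide, probably because it is so abundant. Each time, what remains passes for the whole.

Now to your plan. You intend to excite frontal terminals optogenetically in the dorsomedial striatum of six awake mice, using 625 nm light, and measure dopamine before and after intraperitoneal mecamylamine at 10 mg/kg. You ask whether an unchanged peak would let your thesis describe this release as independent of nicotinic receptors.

You too would be trusting a signal that might stay full on reduced resources. Your light could act like the abundant peptide, letting unblocked receptors cover for the rest as those intact neurons do. Your thesis would then dismiss a major contribution.

That account is conjecture, so don't bank on dimmer light. But your injection really can leave this response intact while cutting visually evoked dopamine by more than half. Infused locally, the drug removes about 60% of the optogenetic response.

Please implant optofluid cannulas and infuse where you record: 2 µg/µL at 0.06 µL/min for ten minutes, between baseline and test. Give the same mice saline on other days, and base your claim on that comparison.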